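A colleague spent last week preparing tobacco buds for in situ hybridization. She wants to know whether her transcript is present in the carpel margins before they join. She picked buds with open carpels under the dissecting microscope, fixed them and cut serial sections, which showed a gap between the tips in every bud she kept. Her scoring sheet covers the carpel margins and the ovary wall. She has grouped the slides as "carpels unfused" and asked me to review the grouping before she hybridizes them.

The grouping is sound, and she should go ahead.

Open carpels become a misleading label when they are used to say what is happening inside the anthers. Tobacco carpels close slowly, and under short days the inner tapetum appears roughly two days before the tips fuse. A collection of open buds can therefore include anthers both with and without that layer. Anyone asking about the tapetum would have to score both organs in each bud and order the buds by pistil length or age.

Her scoring sheet, however, covers only carpel tissue. The condition she cares about is whether the margins have joined, and she has observed that directly in the organ she will probe. Her sections also settle any doubt left by the surface view. No conclusion depends on one organ keeping pace with another, so anther scoring and age estimates would not change her answer.

She can hybridize the slides with her usual antisense probe and sense control, record the signal in each bud, and report the result as expression in unfused carpels.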